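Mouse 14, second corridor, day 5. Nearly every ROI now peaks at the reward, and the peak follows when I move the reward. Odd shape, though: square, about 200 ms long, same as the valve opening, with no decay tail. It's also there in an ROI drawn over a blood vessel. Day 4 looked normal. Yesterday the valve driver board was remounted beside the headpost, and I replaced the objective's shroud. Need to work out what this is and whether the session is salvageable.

This is almost certainly an artefact, since calcium wouldn't give a square pulse over a vessel. My best bet is a driver board LED leaking past the new shroud, followed by electrical pickup.

- I'll fire the valve with the laser shuttered and PMT on, then repeat with the detector's light path blocked.
- If blocking removes the pulse, I'll tape over the LED and reseat the shroud.
- If it persists, I'll move the board back, separate its power and cabling, and check the flyback diode.

The session is probably salvageable. I'll mask valve frames plus one either side, then redo registration, ROI detection and extraction, keeping those frames out of deconvolution. Day 4 gets the same mask for comparison, and I won't interpret activity during delivery.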